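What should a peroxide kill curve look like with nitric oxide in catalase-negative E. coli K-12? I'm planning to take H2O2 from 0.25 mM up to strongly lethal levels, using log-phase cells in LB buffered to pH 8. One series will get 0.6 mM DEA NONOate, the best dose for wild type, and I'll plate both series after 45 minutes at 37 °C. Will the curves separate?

Notice that you are varying one agent while fixing the other at a level selected for a target your cells lack. If the fixed agent does both damage and good, the damage may have won only because of that target. Varying its partner won't necessarily uncover what it can do at other concentrations.

NO happens to be such an agent. It takes about 0.6 mM donor to inhibit catalase almost fully, but only about 0.03 mM to block respiration, which encourages iron reduction and hence peroxide damage. High doses also protect. Iron binding is a possible explanation, though it hasn't been established.

So your curves will probably lie close together around 0.5 mM H2O2, and at the strongly lethal end the NO series may survive better. You could easily decide that NO cannot sensitize without catalase.

It can, but the wild-type dose covers up the effect, so add series with less donor. Put 0.06 mM first and 0.15 mM next, and look for extra killing at 0.5 mM H2O2, correcting for any effect of donor alone. Actual NO exposure depends on pH and gas loss from your vessels. If you can measure oxygen consumption, find the smallest donor dose that stops it, and run your curves between that dose and about five times as much.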